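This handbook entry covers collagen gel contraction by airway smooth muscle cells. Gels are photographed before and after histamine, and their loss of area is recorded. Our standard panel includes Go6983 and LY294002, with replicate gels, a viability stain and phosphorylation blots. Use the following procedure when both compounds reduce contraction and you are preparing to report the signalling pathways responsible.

Smooth muscle carries L-type calcium channels, which both compounds reportedly affect. One off-target could therefore explain both hits while every standard control passes.

1. Test an unrelated inhibitor per kinase and verify suppression, because continued contraction then points to an off-target.
2. Titrate nifedipine and diltiazem separately, because two blocker classes test the channel directly. Confirm by knockdown, since high doses are unselective.
3. Apply activators such as PMA alone, because this tests sufficiency.
4. Name a kinase only when independent perturbations agree, because one compound establishes only drug sensitivity.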